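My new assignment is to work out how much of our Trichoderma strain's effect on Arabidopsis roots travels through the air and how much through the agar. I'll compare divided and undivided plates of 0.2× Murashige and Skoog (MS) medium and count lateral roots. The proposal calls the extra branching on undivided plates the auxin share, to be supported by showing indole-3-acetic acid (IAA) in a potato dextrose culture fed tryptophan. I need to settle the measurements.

Subtracting one plate from the other can't name a molecule, and neither can that culture. There are Trichoderma strains whose IAA shows up in potato dextrose with tryptophan but is undetectable in similarly supplemented liquid MS. They branch roots on MS agar anyway, and MS-negative strains can promote root growth across a divider. Mine might be one of them.

I need parallel liquid cultures in my plate medium and potato dextrose, each plus and minus 10 mM tryptophan. I'll chromatograph the extracts on silica beside IAA, scoring where each spot runs, its colour and whether it needs tryptophan. DR5::GUS seedlings, with solvent and IAA controls, will tell me whether the extracts act as auxin. Recovering an IAA spike from MS will show that the extraction works.

An airborne effect wouldn't exclude IAA in the agar, and roots might induce production that my flasks miss. I'll therefore sample agar from both plate layouts and fungus-free controls for mass spectrometry. In the proposal, I'm renaming the auxin share “additional effect with shared agar”.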